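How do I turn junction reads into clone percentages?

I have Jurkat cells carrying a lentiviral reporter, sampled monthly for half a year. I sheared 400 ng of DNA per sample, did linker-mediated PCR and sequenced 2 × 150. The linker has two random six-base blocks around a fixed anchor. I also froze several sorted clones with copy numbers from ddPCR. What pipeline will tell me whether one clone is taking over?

Best answer: Most people would run BLAT at 95% identity and count shear lengths. Both choices can hide a takeover. Reads from one integration share a flank, so a local disagreement with the reference can fail nearly all of them, inflating every other clone. Large clones also exhaust the available lengths, so a clone at three quarters may look like about half, even after maximum-likelihood correction.

1. Reject anchor mismatches, and save the twelve random bases as a unique molecular identifier (UMI) before trimming.
2. Align pairs with BWA-MEM, using no whole-read identity cutoff. This matters most, since no counting method restores a discarded site.
3. Require the first three genomic bases after the vector to match exactly and, conservatively, at least 60 aligned bases. Keep repeat-overlapping reads only at high mapping quality, choosing the threshold from controls.
4. Report ambiguous hits separately, because clustering them can create abundant false sites.
5. Merge positions within about seven bases, confirming that site counts plateau there.
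6. Calculate abundance as a site's distinct UMIs divided by the sum over all sites. Calculate read and fragment fractions too. A leading site whose fragment fraction falls well below the other two suggests saturation. Raw reads can come much closer for large clones, though PCR may bias them.
7. Sequence your frozen clones, expecting k major sites near 1/k each for copy number k. Dilute a single-copy clone into polyclonal DNA across 0–100%, including 50% and 75%.
8. Choose settings by mean squared error, inspect each clone for dropout, and fix the settings for all months.

If you must use BLAT, compare 95%, 80% and no cutoff, relaxing its internal identity threshold too, and inspect sites that jump. No setting is always best.

The evidence comes from one cell line, so trust your controls. Most clones tolerate strict identity, and fragment estimates work well at 1–10% abundance.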